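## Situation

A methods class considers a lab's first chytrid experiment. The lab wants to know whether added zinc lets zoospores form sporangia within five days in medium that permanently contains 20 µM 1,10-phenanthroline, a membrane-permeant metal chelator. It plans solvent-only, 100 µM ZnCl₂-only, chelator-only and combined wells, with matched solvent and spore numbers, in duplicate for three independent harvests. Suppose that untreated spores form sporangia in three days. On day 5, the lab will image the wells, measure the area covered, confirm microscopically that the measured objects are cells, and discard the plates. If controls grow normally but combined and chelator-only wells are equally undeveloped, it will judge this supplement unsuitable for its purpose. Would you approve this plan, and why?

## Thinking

The result I need to think about is combined wells that look as undeveloped as chelator-only wells. The tempting explanation would be that phenanthroline blocks development through something other than zinc shortage. What else would give that picture?

Phenanthroline binds iron and copper as well as zinc, so another metal could remain limiting. But a permeant chelator might also carry zinc into cells, making the mixture toxic even though zinc alone is harmless. Spores starved of zinc in one well and poisoned by it in another could look identical, and the zinc-only control would not separate them. A washout or viability stain might help, and discarding the plates loses that chance.

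Would the distinction change the decision, though? The lab asks whether this supplement permits sporangia within five days in medium that always contains the chelator. Dead spores and reversibly arrested spores both fail that test. Recovery after washout would describe a medium the lab is not using, and development on day seven would be too late. The proposed verdict also concerns only this supplement, so it does not require ruling out every other zinc dose.

Next I should ask whether a useful supplement could falsely appear to fail. A poor harvest or harmful solvent would show in the solvent-only wells, while zinc toxicity by itself has its own control. A fivefold molar excess over the chelator is a fair attempt at rescue, and five days allows two days of delay. Zinc precipitate could inflate the covered area, but the objects will be checked under the microscope, where sporangia are readily distinguished from undeveloped spores. Even if sporangia formed and discharged before imaging, I would expect their walls and progeny to remain visible. Three independent harvests should be enough to expose a consistent, all-or-nothing failure.

The explanations this design cannot separate therefore all lead to the same practical judgment, and those that could mislead that judgment are already covered. I am confident in approving the plan as written.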